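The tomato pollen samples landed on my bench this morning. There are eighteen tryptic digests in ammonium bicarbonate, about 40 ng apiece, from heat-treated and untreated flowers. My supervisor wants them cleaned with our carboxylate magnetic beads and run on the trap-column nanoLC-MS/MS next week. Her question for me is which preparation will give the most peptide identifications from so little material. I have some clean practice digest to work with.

At 40 ng, bare beads will cost me peptides, and adding polyethylene glycol first can more than make that up. I'll blend sizes 200, 400, 600, 3000, 4000 and 8000 equally into a 2% aqueous stock, then put 0.75 µL into 14.25 µL digest for 0.1%.

I won't gamble on SDS. Although 5% is workable at 250 ng, just 1% removes most identifications at 10 ng.

The case for 0.1% over 0.01% is weak, so I'll check both on practice digest against no-additive and unprocessed controls, choosing the lower if they tie.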